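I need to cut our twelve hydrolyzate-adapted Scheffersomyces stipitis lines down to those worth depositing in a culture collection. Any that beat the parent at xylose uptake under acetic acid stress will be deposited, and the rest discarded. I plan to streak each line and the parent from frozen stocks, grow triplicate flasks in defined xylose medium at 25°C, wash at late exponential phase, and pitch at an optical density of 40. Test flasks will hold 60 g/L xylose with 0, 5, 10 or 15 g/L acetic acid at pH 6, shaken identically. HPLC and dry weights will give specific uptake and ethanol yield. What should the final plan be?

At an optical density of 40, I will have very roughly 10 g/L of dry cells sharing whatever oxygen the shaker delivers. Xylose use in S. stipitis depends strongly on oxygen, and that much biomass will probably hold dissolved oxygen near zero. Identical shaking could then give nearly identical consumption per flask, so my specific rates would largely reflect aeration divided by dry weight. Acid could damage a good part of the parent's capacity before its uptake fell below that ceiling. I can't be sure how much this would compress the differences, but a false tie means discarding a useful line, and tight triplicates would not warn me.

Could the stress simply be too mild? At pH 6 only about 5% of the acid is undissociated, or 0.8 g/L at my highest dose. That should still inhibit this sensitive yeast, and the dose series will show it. A false tie could also arise before the test begins. What did these cells have to do in hydrolyzate that my preparation does for them? They would normally use its glucose first, then build their xylose machinery with acetic acid already present. Growing the inoculum on xylose gives every strain that machinery in advance, including the parent. If selection improved the changeover, I could miss it entirely. Using only glucose-grown cells could equally hide a line that excels once induced, so I need both.

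I'll split every line and the parent into glucose and xylose precultures, harvest before the sugar runs out, and wash and pitch both into the same acid series in triplicate. Uptake will be timed from pitching to include the lag. To address the oxygen ceiling, I'll first check that the parent's consumption rises with cell density, and increase aeration if it doesn't. Each preculture gets its own ranking against the parent, and a clear win under acid in either earns a deposit.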